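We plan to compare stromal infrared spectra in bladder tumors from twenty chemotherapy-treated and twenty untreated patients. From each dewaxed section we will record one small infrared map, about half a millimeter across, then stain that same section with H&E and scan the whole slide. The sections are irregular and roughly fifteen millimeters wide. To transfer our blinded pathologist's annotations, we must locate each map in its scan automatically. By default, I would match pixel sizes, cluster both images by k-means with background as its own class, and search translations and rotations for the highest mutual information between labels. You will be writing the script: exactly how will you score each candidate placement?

My map covers roughly a thousandth of the section, so the true placement must beat a huge number of wrong ones. After clustering, only labels remain, and mutual information rewards any consistent pairing between them. That is useful for tissue classes, whose correspondence I don't know, but it discards the one correspondence I do know, that empty slide must match empty slide.

A window entirely on glass is harmless, because its constant label gives zero information. A window straddling the edge is more dangerous. If my map contains stroma beside tumor, glass can line up with one and tissue with the other, earning a high score for an impossible match. A long, irregular outline searched at every rotation offers many such chances, while the true match may score modestly because H&E colors and spectra divide tissue differently. I would then transfer the wrong annotations, and blinding would not help.

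Normalizing the score leaves that pairing available. Simply dropping background pixels creates another problem, since a tiny remaining overlap can score well by chance. I need to deny credit for tissue matched to glass while keeping the whole map as the denominator. Because this is the same section, real holes and edges should mostly agree, although staining can lift a little tissue.

The risk of false edge matches is enough for me to replace the default. I will make tissue masks from amide I absorbance and H&E optical density, pad the scan with background, and cluster tissue pixels only. I will reject placements whose masks disagree over more than 10% of the map, a tolerance that is my guess at staining damage. Each remaining placement will score (n/N) × Σ p(a,b) log[p(a,b)/(p(a)p(b))], where N counts all infrared tissue pixels, n counts those landing on H&E tissue, and the probabilities of infrared label a and H&E label b come from those n pairs. The highest score wins, and I will have the forty winning overlays inspected blind to treatment before transferring annotations.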